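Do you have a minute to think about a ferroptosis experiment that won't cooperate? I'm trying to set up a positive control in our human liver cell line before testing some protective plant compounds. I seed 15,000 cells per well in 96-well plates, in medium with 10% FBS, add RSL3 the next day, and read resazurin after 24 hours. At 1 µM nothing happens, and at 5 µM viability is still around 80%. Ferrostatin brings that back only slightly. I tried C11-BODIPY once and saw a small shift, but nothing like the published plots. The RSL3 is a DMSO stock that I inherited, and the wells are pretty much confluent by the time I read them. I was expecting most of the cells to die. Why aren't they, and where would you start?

My best bet is that your cells are too dense, with the inherited RSL3 a close second. The weak ferrostatin rescue and small BODIPY shift both suggest you're barely inducing ferroptosis. In order, I'd consider these causes:

1. Confluent cells can be strongly resistant, partly through cell contact signalling. Seed 3,000 to 5,000 per well, aiming for 30 to 50% confluence at dosing. Crowded wells can also exhaust resazurin and hide killing, so read after one to two hours and check the wells under the microscope.

2. The RSL3 may have degraded or be at the wrong concentration. Buy fresh (1S,3R)-RSL3, the active isomer, make it 10 mM in dry DMSO, and freeze single-use aliquots at −80 °C.

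3. Serum supplies protective vitamin E and selenium. Try 2 to 5% FBS during treatment, and stick to one lot.

4. Your line may be naturally resistant, for example through low ACSL4 or high FSP1. If it's IHH, its PEX7 defect impairs synthesis of ether lipids, which can fuel peroxidation. Whether that makes it resistant is uncertain, but if the fixes below fail, check its plasmalogens against control skin fibroblasts.

I'd start with one plate comparing 4,000 and 15,000 cells, each with old and fresh RSL3 in threefold steps from 10 µM down to about 10 nM. Include matched DMSO controls, and run a duplicate plate with 1 µM ferrostatin-1 added at dosing. If only sparse cells die, it's density, and if only fresh drug works, it's the stock. Borrow HT-1080 cells if you can, since they should die well below 1 µM.

If HT-1080 cells die but yours survive even when sparse and in low serum, add about 3 µM iFSP1 or preload overnight with 10 to 20 µM arachidonic acid. Failing that, change lines, because pushing RSL3 higher brings off-target toxicity.

For screening, choose the lowest dose giving roughly 80% killing with near-complete ferrostatin rescue. Run your plant compounds in cell-free wells too, as some antioxidants reduce resazurin directly and look falsely protective.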